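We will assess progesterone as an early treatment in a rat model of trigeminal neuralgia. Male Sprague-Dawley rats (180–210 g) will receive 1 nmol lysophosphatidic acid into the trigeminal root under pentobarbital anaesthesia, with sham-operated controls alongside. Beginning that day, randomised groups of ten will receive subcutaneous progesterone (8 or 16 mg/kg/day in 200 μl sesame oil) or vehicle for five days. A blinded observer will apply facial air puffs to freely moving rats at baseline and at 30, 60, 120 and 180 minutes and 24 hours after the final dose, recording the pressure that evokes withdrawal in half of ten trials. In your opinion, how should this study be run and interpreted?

Your readout depends on movement, so I first considered what else progesterone does. Its metabolite allopregnanolone enhances GABA-A signalling, and a drowsy rat could look pain-free. However, obvious motor impairment generally takes higher or more rapidly delivered doses, roughly several tens of mg/kg or more. You are giving at most 16 mg/kg from a slowly absorbed oil depot, and a brief head withdrawal demands little coordination. Mild calming is possible, but sedation sufficient to mimic a large reversal of allodynia is unlikely, particularly at 24 hours.

The same metabolite can add to the effect of pentobarbital, so treated rats might wake more slowly on the day of surgery. Give the first dose once they have regained their righting reflex, and keep them warm. The anaesthetic will have cleared long before the final testing.

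Sesame oil is not entirely inert either, since it contains antioxidant lignans and can leave a tender depot. But your vehicle group gets the same small volume and handling, so these effects should cancel. Your top dose needs only about 16 mg/mL, which is workable in oil. Inject over the back or flank, away from the area you test.

I would run the study essentially as planned, with habituated rats and a fixed puff distance and pressure cut-off. A brief rotarod check at the top dose would be useful support, though the design does not hinge on it. If vehicle-treated rats become hypersensitive relative to shams and progesterone raises their thresholds, especially with a dose-related effect persisting at 24 hours, read that as reduced mechanical allodynia from early treatment in male rats. Because dosing starts on the day of injury, it would not show reversal of established neuralgia, and claims of lasting protection or myelin preservation would need later testing and histology.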